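Dear student,

A yeast biologist would naturally assume that a brighter cell means a busier promoter. Yet mating pheromone can raise fluorescent reporter protein per cell whichever promoter drives it, by a mechanism still unknown. A gene can therefore look induced without being specifically regulated.

Likewise, a chemist takes fading ethidium fluorescence to mean that a polymer is shutting the dye out of DNA. Some polymers dim the dye with no DNA present, so exclusion looks more complete than it is. Both people have applied something that acts on their indicator as well as their subject. Now consider your plan.

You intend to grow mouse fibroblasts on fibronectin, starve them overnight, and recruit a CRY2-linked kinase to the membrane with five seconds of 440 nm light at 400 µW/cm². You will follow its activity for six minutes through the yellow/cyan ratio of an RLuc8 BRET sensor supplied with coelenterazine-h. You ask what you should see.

Your lamp corresponds to the pheromone or polymer, and your luciferase to the indicator. I suspect that you will see a prompt rise whether or not the kinase responds, and be tempted to call it rapid signaling.

That prediction rests on a particular fact. In HeLa cells, such light suppresses RLuc8/coelenterazine-h emission, with recovery inside two minutes. Cyan falls proportionally more than yellow, so the ratio climbs.

The chemist can subtract a matched blank, but you can avoid the disturbance. CRY2 still works off its peak, so try a single 100 ms pulse of narrow-band 490 nm light at about 55 µW/cm². Check recruitment with a red tag. Then pulse fibroblasts that have sensor and substrate but no CRY2, and make sure that their ratio stays level.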